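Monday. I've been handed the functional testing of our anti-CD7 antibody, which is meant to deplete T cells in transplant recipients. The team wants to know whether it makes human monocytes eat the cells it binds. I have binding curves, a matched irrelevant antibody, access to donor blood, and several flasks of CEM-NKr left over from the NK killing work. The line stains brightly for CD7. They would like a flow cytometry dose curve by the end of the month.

I should build this around primary CD4+ T cells, however convenient those flasks are. An NK cell only has to touch its target, whereas a monocyte has to wrap all the way around it. CEM cells are bigger than monocytes, and that is probably why they can stay uneaten even when coated. Bright staining won't protect me from that. I could see baseline at every dose and wrongly tell the team that the antibody doesn't work. Blood T cells are small enough to give it a fair test.

How sure am I? The advice comes from limited work with HIV-infected targets, size hasn't been isolated as the cause, and not every lab sees the same thing. I'll check by putting both targets on the first plate, as anyone repeating this should.

Here is what I need to do.

1. I'll isolate CD4+ T cells by negative selection and confirm that they bind our antibody. With no viral protein to follow, I'll load them with a stable tracking dye.
2. I'll give 30,000 targets per well 30 minutes with antibody at 37°C, beginning with 0.05–1 µg/mL. Parallel wells get irrelevant antibody or none.
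3. I'll add 90,000 monocytes carrying a second dye and leave them for three hours. These conditions are borrowed, so the pilot needs a time course as well as a titration.
4. I'll wash, stain surface CD3 and fix. A double-labeled event with exposed CD3 suggests a T cell stuck outside, so I won't count it.
5. I'll set the target-dye gate on the wells without antibody. Specific uptake is the percentage of monocytes with target dye after anti-CD7, minus that percentage after irrelevant antibody.
6. I'll image some positives to see whether they contain whole cells or scraps.

If only the primary cells are taken up, I'll report the antibody as active and the line as unsuitable for this readout.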